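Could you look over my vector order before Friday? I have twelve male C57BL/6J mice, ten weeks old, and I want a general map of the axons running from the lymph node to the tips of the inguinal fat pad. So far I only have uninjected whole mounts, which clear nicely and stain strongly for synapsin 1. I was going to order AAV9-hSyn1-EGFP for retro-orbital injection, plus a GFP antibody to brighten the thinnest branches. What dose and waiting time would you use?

Order AAV9-EF1α-EGFP instead, inject 1e12 vector genomes per mouse, and wait four weeks. Despite your synapsin staining, systemic hSyn1 can skip this pad's tyrosine hydroxylase (TH) and CGRP axons, and the GFP antibody won't bring them back. EF1α labels both, with fewer glowing non-neuronal cells than CAG. Get your specificity by counterstaining for TH and CGRP and tracing segments away from labelled cells. Not every lab sees the same thing, so start with a few mice and check what fraction of each class is green before committing the rest.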